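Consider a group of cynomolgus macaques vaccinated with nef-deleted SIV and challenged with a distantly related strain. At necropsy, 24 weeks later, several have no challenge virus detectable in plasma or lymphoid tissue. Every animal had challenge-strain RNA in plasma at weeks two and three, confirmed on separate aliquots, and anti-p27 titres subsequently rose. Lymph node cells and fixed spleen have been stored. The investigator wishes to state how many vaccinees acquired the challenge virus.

Most people would first read the serial strain-specific PCR results and count the animals with confirmed challenge viraemia. Here that is the correct approach, and the answer is all of them.

PCR can mislead when an animal has never shown challenge viraemia and is declared uninfected months later. Such an animal may have controlled an unnoticed infection. It is then worth seeking lymph node T cells against Nef peptides absent from the vaccine, staining tissue for wild-type Nef and reporting animals with only those traces separately.

In this group, the early plasma samples have already established infection in every animal, and the antibody rises support them. A positive Nef result would add nothing to the count, while a negative one could not overturn it. The stored material can stay in storage.

The investigator should report overt superinfection throughout, plot each viral load over time and compare peak and late loads with those of unvaccinated controls. Animals negative at necropsy are described as having controlled a documented infection to below the stated detection limit, which does not establish that they eliminated it.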